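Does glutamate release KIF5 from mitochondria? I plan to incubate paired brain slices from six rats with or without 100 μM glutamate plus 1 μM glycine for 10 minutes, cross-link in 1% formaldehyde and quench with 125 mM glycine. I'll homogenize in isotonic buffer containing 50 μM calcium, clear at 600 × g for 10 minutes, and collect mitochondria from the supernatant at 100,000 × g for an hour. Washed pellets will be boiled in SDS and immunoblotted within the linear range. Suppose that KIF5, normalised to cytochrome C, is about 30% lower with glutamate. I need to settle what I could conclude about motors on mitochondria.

Let's follow what lands in the tube. At 600 × g we remove nuclei and debris. Mitochondria would then pellet at roughly 10,000 × g, but an hour at 100,000 × g also brings down transport vesicles, microsomes, synaptosomes and large cross-linked complexes. Washing won't separate them.

Could those matter enough? KIF5 carries many non-mitochondrial cargoes. If, for illustration, they supply half the pellet's KIF5, a 60% loss from them gives our entire result with mitochondria unchanged. A share that large is plausible, and dividing by cytochrome C cannot tell us which organelle held the motor.

We might also worry about glutamate releasing cytochrome C. However, losing it would raise our ratio, so that cannot explain the fall.

We could therefore conclude that glutamate lowers sedimentable KIF5 by about 30% relative to cytochrome C, but we could not assign the loss to mitochondria. For that, we should collect at about 10,000 × g and purify further by gradient or TOM22 immunocapture, checking that separation works after fixation. We would then blot for vesicle, ER and synaptic markers, normalise to VDAC, and confirm that total KIF5 is unchanged. A drop persisting in clean mitochondria would support release.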